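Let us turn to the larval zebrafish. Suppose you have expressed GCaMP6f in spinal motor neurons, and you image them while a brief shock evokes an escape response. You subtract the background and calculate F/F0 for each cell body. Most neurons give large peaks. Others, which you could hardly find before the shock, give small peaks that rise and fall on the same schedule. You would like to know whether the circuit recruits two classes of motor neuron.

Those small responders were nearly invisible at rest, yet their timing is normal. Suspect weak expression first. Dividing by F0 cancels expression only when indicator fluorescence far exceeds cellular autofluorescence, which background subtraction leaves behind. In mouse chromaffin cells, patchy TH-Cre labeling can give dim cells roughly sevenfold smaller ratios, even with a Rosa26 reporter, whereas Sox10-Cre labels more evenly. Autofluorescence remains an unproven explanation, so check your fish: plot peak ratio against resting brightness and stain for GFP. Report dim and bright neurons separately, without inferring different calcium entry.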